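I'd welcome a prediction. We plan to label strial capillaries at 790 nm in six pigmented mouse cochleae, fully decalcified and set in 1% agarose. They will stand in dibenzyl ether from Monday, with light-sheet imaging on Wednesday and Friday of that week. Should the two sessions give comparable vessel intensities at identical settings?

The usual fear is light scattering by bone mineral, which your full decalcification removes.

What catches my eye is comparing fluorescence across time in a reagent, because a sample's own emission can shift and be mistaken for a change in the target. Tissue-matrix gels, for instance, dim when crosslinking reagents are added, possibly through oxidation, masking the reaction being measured. In dibenzyl ether, the stria instead brightens at 647 and especially 790 nm, for unexplained reasons, and can swamp vessel labelling.

However, that takes one to two weeks, and your last cochlea will have had four days. You are inside the first week, when this solvent works well, so expect comparable intensities. Clear all six together, leave them unrocked as usual, and image on both days as planned.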